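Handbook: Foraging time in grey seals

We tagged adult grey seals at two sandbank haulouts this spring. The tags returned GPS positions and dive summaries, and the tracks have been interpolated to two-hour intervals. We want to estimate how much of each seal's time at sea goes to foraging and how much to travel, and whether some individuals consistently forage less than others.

1. Fix intervals with little diving or location gaps over six hours as separate known states, so they cannot pass for search.
2. Fit a pooled two-state hidden Markov model with gamma steps and zero-mean wrapped Cauchy turns. Treat it as provisional, because its single search state can leave loose searching counted as transit.
3. Fit another with focused search, broad search and transit, ordered by increasing step length and persistence. Use about 25 random starts per model to avoid local optima.
4. Map both classifications. Keep three states if broad search is coherent and transit becomes fast and directed. BIC alone tends to favour extra states.
5. Check whether transitions into and out of focused search pass through broad search, as nested searching predicts.
6. Compare each seal's focused, broad and total search with its two-state budget. This matters most, because undercounting varies among seals and no common correction works. An apparently poor forager may just search more widely.
7. Call search putative foraging, since slow travel and resting near haulouts can resemble it.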